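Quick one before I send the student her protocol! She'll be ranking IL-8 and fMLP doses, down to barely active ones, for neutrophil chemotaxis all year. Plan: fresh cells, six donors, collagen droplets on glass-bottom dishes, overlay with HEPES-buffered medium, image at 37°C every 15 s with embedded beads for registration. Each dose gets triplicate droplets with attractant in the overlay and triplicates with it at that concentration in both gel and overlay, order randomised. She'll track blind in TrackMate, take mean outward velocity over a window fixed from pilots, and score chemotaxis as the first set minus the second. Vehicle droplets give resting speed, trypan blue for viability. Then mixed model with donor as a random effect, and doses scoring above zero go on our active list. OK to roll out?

Your subtraction assumes that droplets with attractant in both gel and overlay contain no gradient, so that any outward movement there is nondirectional background. That holds at the start, but neutrophils internalise IL-8 and both take up and degrade fMLP. Cells inside the droplet deplete their surroundings while the much larger overlay stays near its starting concentration. The control can therefore develop its own outward gradient and show real chemotaxis.

How much this matters depends on cell density, droplet size and timing. As a rough estimate, a few million cells per millilitre with tens of thousands of receptors each provide a few tenths of a nanomolar of binding sites, before any recycling or degradation. That is comparable to your weakest likely doses, while diffusion across a millimetre takes roughly tens of minutes for fMLP and longer for IL-8. High doses should saturate removal and stay more uniform. The subtraction could thus erase real responses at low doses and distort the ranking differently for the two attractants. A fixed window does not prevent this, and vehicle droplets cannot reveal it because they contain nothing to deplete.

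The other risks worry me less. Beads handle stage and gel drift, 15-second frames should be adequate for neutrophil tracking, and HEPES holds pH over a short recording. Faster random movement is worth controlling for, but it should produce little net outward velocity away from the droplet boundary. Donor modelling is sensible, although it cannot remove a bias shared by every donor.

I would make two changes before rollout. First, pilot the low doses at several cell densities, and choose a density and window in which the gel-plus-overlay droplets show no outward drift beyond vehicle. Second, report both arms separately against vehicle, treating a near-zero difference as unresolved whenever both move outward. I am confident that depletion can occur and moderately sure it would matter here, with the main risk being that weak but active doses are left off your list.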